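Resin cleanup and targeted amplification are meant to enrich a bird virus's genetic material for sequencing. They do well with a culture-adapted control, possibly because it is so plentiful, but field isolates still give mostly host reads. A run sized from the control falls short.

Vessel-tracing software is meant to count branches. Trained on eye and chick membrane photographs, it can invent junctions inside thick vessels in fluorescent skin images, perhaps misreading their width. Both methods bring along expectations from their original samples, and only independent checks on the intended samples reveal the mismatch.

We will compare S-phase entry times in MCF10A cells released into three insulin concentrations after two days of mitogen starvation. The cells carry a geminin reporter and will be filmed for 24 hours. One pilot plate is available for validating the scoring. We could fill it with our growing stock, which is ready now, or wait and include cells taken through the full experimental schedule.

A stock-only pilot would validate the scoring on one population for use on another. Like the adapted control or the training photographs, cycling cells would flatter it, since their reporter onset roughly coincides with replication. In released MCF10A, EdU becomes detectable around an hour after onset, so we would confidently call entry early. The cause is unproven and the figure approximate. Unlike false branches, however, this error can be handled with an offset, so wait for the second pilot.

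1. Film each release condition alongside cycling wells.
2. During the wave of entry, give EdU for 10–15 minutes and fix at once.
3. Group cells by time since onset, over 50 per half hour.
4. Record when median EdU first stays above reporter-low G1 cells.
5. Add each condition's delay to its onset times, keeping the detector unchanged.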